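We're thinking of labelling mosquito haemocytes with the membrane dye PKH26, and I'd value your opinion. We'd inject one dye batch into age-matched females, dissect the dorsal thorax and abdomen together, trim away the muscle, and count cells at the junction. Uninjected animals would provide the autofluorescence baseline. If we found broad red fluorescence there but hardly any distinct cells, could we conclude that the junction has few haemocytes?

Natural fluorescence is the first thing people would suspect, and your uninjected animals will account for it.

They can't reveal what happens when injury and dye come together. Damaged tissue may bind a label that it otherwise wouldn't, burying individual cells in a general glow. Your trimming would shred flight muscle at the very spot you're counting, so a well-populated junction might look sparse.

With CM-DiI this is established: disrupted flight muscle takes up the dye and hides haemocytes in the thorax and first abdominal segment, so they should be counted in intact animals. PKH26 may behave differently, and needs its own check. Count the junction through the dorsal cuticle of chilled, uncut mosquitoes, then dissect and recount the same individuals within the same boundaries. Newly bright fibres together with lower counts would point to masking. If you see that, draw your conclusion from the intact counts.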